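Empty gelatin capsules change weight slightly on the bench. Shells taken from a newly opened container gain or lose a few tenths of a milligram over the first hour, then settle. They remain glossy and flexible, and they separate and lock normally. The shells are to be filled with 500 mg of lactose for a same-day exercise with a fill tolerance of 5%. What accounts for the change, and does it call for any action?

The shells are exchanging moisture with the room air, which is normal and needs no corrective action. Hard gelatin contains about 13 to 16% water, and it gains or loses a little until it matches the surrounding humidity. Shells gain weight when the room is more humid than their container was, and lose it when the room is drier. Settling within an hour, while staying glossy, flexible and easy to lock, is just how sound shells behave.

Your tolerance is 25 mg either side of 500 mg. A drift of 0.3 mg is 0.06% of the fill, or about a hundredth of that allowance, and will be swamped by differences in how the lactose packs.

Go ahead and fill them as planned, accepting net fills of 475 to 525 mg. Tare each shell individually and keep its cap and body together, since shells can differ from one another by a few milligrams, and close the stock container once you have taken what you need.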